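A little ferrous sulfate, added to keep an enzyme active, can change which product is recovered. A ring containing two linked oxygens gives way to an isomer, probably because unbound iron splits the link. Since the mass is unchanged, the substitution easily escapes notice.

Maleimide dye can deceive too. When its target cysteine is blocked, lengthy incubation attaches it to a protein's amines, and the resulting probe still gives a binding signal. Both reagents have a second activity that the obvious test misses.

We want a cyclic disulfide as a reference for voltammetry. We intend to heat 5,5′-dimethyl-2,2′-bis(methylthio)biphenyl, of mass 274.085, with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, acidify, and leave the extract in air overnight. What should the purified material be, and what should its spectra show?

This route relies on intense conditions sparing everything except their target. Other bonds may yield as well, leaving a near relative under the wrong label.

- The overactive reagent, like iron or dye, is hot thiolate.
- The unintended site, like peroxide or amine, is an aryl–sulfur bond.
- The inadequate test, like mass or binding, is loss of the SMe signal.

Limited precedent makes the dibenzothiophene, formed by expulsion of one sulfur, the likeliest main product. Its electrochemistry would be wrongly credited to a disulfide.

Unlike the enzyme's isomer, it can be exposed by mass. Using soft ionization, expect a neutral mass of 212.066, against 244.038 for disulfide or 246.054 for dithiol. Bay protons well downfield of those in similarly substituted twisted biaryls are an early clue. Confirm two sulfurs before assigning an oxidation state or recording any reference voltammogram.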